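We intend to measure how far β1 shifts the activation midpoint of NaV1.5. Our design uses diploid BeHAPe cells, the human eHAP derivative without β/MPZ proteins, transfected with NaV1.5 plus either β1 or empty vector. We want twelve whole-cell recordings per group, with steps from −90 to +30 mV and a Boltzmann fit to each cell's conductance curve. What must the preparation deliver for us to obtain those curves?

Work backward from the fit. Each midpoint comes from a family of currents, each family from one isolated cell, and each recording from a gigaohm seal. A seal forms best on smooth membrane. Yet isolating a cell means lifting and resuspending it, and BeHAPe cells resuspended in the customary fresh medium bleb until they are useless for recording. They remain smooth in conditioned medium. That fixes the main requirement: use conditioned medium for the wash, the resuspension and the replating.

The requirement in turn fixes the start date, more than a week ahead. Bring a 100 mm dish of BeHAPe cells to confluence in IMDM with 10% fetal calf serum, culture it one week longer, filter the collected medium at 0.22 µm, and refrigerate it at 4 °C.

Isolation also involves force. Does pipetting shear provoke blebs as well? Our best guess is yes, so we keep it low. One serviceable sequence is to detach the cells with Versene 24 hours after transfection, wash and resuspend them, send them straight through a 10 µm nylon mesh, and pipette lightly. Seed them singly on 35 mm dishes and patch 36–48 hours after transfection, taking out one dish at a time and allowing it about 30 minutes in the bath.

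Next, consider the two groups. Is the fragility due to the missing subunits? More likely it comes from an unintended change made during editing. Blebbing can continue after subunits are put back, so the β1 group gets the same treatment as the vector group.

Finally, look at each cell before approaching it. Should blebs remain, split a culture between normal trituration and the gentle mesh route, then score blebs blind and tally seals a day later. If both halves bleb badly, change the stock or the line.

Twenty-four recordings will come slowly even with all this care. We will condition the medium first and budget for repeated transfections.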